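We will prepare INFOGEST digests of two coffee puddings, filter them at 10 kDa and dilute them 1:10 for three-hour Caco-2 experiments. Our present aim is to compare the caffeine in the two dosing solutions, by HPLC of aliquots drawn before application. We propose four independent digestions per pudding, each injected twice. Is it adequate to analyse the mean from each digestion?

Review: A harsh preparation meets living cells here, and injury to an assay's cells can pass for a result. For example, a protein fragment used to block axon regrowth also kills cultured neurons, exaggerating the block.

Likewise, 10 kDa filtrate at 1:10 can make Caco-2 layers leak despite normal MTT viability, inflating absorption. Laboratories differ on this, so anyone measuring transport should check electrical resistance, and would generally do better with 3 kDa.

To mislead, however, the injury must precede the measurement. Your aliquots never touch a cell. The monolayers may well leak, but that cannot change the caffeine already in the vials. Keep the preparation, average the duplicate injections, and compare the puddings with four values each, reporting the difference and its confidence interval.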